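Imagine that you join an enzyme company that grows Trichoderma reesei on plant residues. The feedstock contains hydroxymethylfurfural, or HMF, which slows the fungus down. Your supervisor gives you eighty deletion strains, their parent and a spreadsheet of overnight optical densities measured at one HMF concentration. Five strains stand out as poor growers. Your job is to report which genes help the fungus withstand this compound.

How many strains go into your next experiment? All eighty do. If you follow up only those five, you can remove false positives, but you can never recover a mutant that the reader missed. With furfural, a Neurospora deletion can look ordinary in liquid and be obviously sensitive on agar, perhaps because early turbidity says little about sustained hyphal extension. The evidence is narrow, so for Trichoderma and HMF you find out by using both formats.

Begin with the parent, and calibrate liquid and agar separately. Try 0, 15, 30 and 60 mM, adjusting until you have one moderate and one severe dose. You need both, since some defects appear at just one. Use a single carbon source throughout.

Now comes the part that matters most. Spot equal inocula of every strain on agar with and without HMF, in three independent replicates, always including the parent. Track radius for several days, and give stalled spots time to recover. Write down when growth begins, then fit the slope after that point. Divide the mutant's treated slope by its untreated slope, and divide the answer by the same ratio for the parent. A result under one means that HMF hurts this mutant disproportionately.

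Meanwhile, read microplates every quarter of an hour for roughly twenty hours, subtracting blanks and initial absorbance. The extra time to detectable growth under treatment is your lag delay. One minus the treated/untreated endpoint ratio is your inhibition. Give them separate columns, because a mutation can alter just one.

Let the scatter among parental replicates set your thresholds. Repeatable sensitivity on any measure, in either format, keeps a strain in play.

Finally, restore each gene and look for rescue wherever you saw the defect. Count germinated spores at four and six hours, retest on the real feedstock, and see whether constitutive expression improves tolerance.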